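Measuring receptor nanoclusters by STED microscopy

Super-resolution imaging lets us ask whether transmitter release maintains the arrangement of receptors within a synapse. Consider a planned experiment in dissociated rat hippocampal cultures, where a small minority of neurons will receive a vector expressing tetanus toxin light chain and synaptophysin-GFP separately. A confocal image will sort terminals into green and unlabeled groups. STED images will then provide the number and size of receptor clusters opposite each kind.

The comparison depends on how the synapses are sorted, and finer resolution in the receptor channel cannot repair that step. Clearly green terminals are silenced. The reverse inference is unsafe, because in such cultures many terminals devoid of intact VAMP2, the fusion protein cleaved by the toxin, display no GFP. Some remain in the unlabeled group however strict the threshold. Whenever silent synapses are counted as active, a real difference in clustering appears smaller.

Controls should therefore come from separate coverslips. Divide each plating in two, and infect one half with the toxin vector and the other with a vector expressing only synaptophysin-GFP. Keep the ages at infection and fixation equal, and use the same staining and STED settings. In both halves, select spines with an unmistakable contact from a labeled terminal. Compare their cluster measurements across independent platings.

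The reference synapses are then toxin-free, and both groups receive input from the kinds of neuron that the virus tends to infect. The case for this arrangement rests on that reasoning, as it has not been evaluated alongside neighbor controls. Its costs are the loss of a shared dendrite and possible differences in network activity.

Where a shared dendrite matters, there are two ways to justify neighbors. One is to demonstrate stimulated FM dye uptake at each control terminal before fixation. The other is to stain both culture types for bassoon and intact VAMP2, select GFP-negative neighbors by the usual rules without viewing VAMP2, and compare the proportions lacking it over several platings. The stain must label most toxin-free terminals and leave green toxin-expressing terminals unstained. A surplus of negative neighbors in toxin cultures signals a problem while leaving its origin open.

Accept neighbors if they are individually verified or the proportions agree closely and precisely. With a surplus or a noisy estimate, collect the control STED images from reporter-only coverslips.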